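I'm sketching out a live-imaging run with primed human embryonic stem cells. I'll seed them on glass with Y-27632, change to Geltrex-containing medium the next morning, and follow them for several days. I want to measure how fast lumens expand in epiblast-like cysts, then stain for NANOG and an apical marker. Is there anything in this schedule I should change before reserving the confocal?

The thing I'm measuring is the epiblast-like cyst itself, and that decides it. A next-day overlay is an appropriate way to make those cysts.

I pause over it only because the same cells and matrix need more thought when the goal is primordial germ cell-like cells. Those appear by day 3 when 4% Geltrex goes on 2 hours after seeding, and are missing at day 5 from next-day cultures, which become mostly epiblast-like or amniotic. The wait is likely, though not certain, to be responsible. If I wanted that lineage, I would set up early and late wells together and count cells sharing TFAP2C, NANOG and SOX17.

But lumen growth doesn't require any germ cell-like cells, and the outcome that would disappoint a germline project is just the material I need. An extra early group would use imaging time on a question I'm not asking.

I'll seed as planned, add the Geltrex the following morning, and reserve the confocal.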